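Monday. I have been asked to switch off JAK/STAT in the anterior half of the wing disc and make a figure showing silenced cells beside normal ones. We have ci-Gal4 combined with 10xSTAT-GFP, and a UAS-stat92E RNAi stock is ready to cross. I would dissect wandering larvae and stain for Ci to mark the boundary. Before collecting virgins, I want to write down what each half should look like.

The anterior should dim, but I cannot call the posterior normal. JAK/STAT restricts expression of its own ligand, Unpaired, so depleted cells will make extra while being unable to respond. Their posterior neighbours can respond, and should signal above normal, possibly enough to turn notum into wing.

Since the figure needs normal neighbours, I will use dominant-negative Domeless. This truncated receptor traps ligand as it blocks signalling, although the block may be milder. I will also image separate driver-only discs and compare each half with its counterpart there, because a brightened posterior would exaggerate any knockdown.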